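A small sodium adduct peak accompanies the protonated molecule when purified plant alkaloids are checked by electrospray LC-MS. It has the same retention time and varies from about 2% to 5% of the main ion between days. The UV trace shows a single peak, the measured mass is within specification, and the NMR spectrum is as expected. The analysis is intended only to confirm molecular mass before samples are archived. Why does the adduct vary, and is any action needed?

The adduct varies because the amount of trace sodium reaching the electrospray source changes from day to day, and no action is needed. A sodium adduct at 2% to 5% of the protonated molecule is entirely normal.

The sodium comes from glass bottles and vials, solvents, additives and residues from earlier samples. A fresh batch of mobile phase, a different sample concentration or a slight change in spray conditions is enough to move the ratio by a few percent. The adduct forms during ionization, which is why it has the same retention time as the main ion, and its size is not a measure of purity.

With a single UV peak, a mass within specification and the expected NMR spectrum, you can archive the samples. Record the mass of the protonated molecule and note the adduct, 21.982 higher in m/z, as supporting evidence for the assignment.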